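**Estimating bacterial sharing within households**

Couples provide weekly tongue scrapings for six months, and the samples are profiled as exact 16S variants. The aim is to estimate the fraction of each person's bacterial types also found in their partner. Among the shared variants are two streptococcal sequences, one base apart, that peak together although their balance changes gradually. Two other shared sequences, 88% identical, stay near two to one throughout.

The sequence distances point the opposite way from the ratios. One base is well within the roughly 1% that can separate 16S copies in a cell, whereas 12% is far outside it. Judging by ratio stability could count one shared streptococcus twice and reduce two other shared organisms to one. Strains with unequal copy proportions can produce gradual change, and unrelated neighbors can remain in lockstep.

Before calculating overlap, classify all four sequences with an oral reference and query them against whole genomes of the assigned and related taxa. Treat the streptococcal pair as one unit if it covaries tightly and both sequences occur exactly at different loci of one genome. Otherwise calculate overlap under both groupings, because missing copies may reflect incomplete assemblies or unsequenced strains. Treat the distant pair as two units once each matches its own taxon well and the other's genomes poorly.

Then divide each person's shared units by their total units. Reference genomes cannot prove what these people's strains carry, so confirm with isolates if the conclusion turns on one merge.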